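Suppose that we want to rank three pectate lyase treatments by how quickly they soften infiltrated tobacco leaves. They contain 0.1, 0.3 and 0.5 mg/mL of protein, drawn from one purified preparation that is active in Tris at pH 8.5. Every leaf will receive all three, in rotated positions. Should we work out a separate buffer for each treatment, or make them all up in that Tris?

Leaves differ in toughness, but each carries every treatment, so none is favoured. More interesting is the proposal to judge several entries under one condition. That distorts a ranking when the entries work best under different conditions, as when an acid-loving lyase looks feeble beside an alkaline one in Tris. Such enzymes each need their own buffer.

Here, however, all three tubes hold the same protein, with the same pH optimum. Use the single buffer. Dialyze the preparation once, make the dilutions in its final dialysate with equal calcium, and infiltrate that dialysate as the control. Score softening at about five hours and then daily for up to a week.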